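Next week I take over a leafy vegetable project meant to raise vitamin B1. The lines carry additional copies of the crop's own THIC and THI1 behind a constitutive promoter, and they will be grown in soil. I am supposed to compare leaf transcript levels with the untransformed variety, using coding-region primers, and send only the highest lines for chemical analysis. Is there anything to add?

I should add assays specific to each transgene, verified as negative in untransformed leaves. With 35S-driven THIC and THI1, Arabidopsis seedlings can keep wild-type transcript totals while free thiamin increases over tenfold. Their native copies are probably suppressed in compensation. My crop might hide productive lines in the same way.

I will run both kinds of assay, then send a few expressers with differing totals for separate LC-MS/MS measurements of thiamin and its two phosphates. Unless totals track thiamin there, I will send every expresser and select on total B1.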